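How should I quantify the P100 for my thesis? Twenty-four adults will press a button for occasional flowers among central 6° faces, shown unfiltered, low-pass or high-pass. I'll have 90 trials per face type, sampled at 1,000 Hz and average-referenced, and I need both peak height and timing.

Be careful what you combine to get those numbers, because opposing responses average toward nothing. In worms, a diet's early survival advantage can vanish from a test that lumps it together with later deaths.

Electrodes can offset each other too. Your high-pass faces may drive O1, Oz and O2 negative, probably through an overlapping response to fine detail. A broad cluster would then give a misleadingly small, possibly mistimed P100.

Take all your measurements at PO7 and PO8. This pattern may not hold in every lab, so inspect all five sites and require a positive peak for each face type at those you use. The collapsed average can look fine despite a reversal. Published orders of height and timing conflict, so presume none. Use 60 to 140 ms for every condition, going later if any peak needs room.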